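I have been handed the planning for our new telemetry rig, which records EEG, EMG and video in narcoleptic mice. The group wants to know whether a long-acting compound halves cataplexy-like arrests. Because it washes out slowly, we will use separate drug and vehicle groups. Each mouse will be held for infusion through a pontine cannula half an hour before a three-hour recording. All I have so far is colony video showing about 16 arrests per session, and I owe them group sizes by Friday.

The usual move would be to knock half off for surgery and plan on eight arrests, but that could be ten times too high. Cannulating the pons and infusing vehicle just before recording can nearly abolish arrests. Telemetry changes how I detect them, but my mice still get the cannula and the handling. Intraperitoneal controls would be no guide, since those stay near baseline.

First, I will assume that 5% remain, or 0.8 per session, and also check 2% and 10%. Around half the control recordings, perhaps more, will be blank.

Second, I need a pilot, because the evidence is narrow and stress is only a suspected cause. Recording before surgery, after recovery without infusion, and after vehicle will separate the implant's contribution from the infusion's. That measured rate will replace my guess.

Third, I have to consider direction. A rate near zero can reveal a large rise, but we want a fall. I will pilot longer recovery, habituation, remote infusion and palatable food, none of them proven. I cannot count on a running wheel to protect the rate.

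Fourth comes the arithmetic. For 80% power at two-sided 5%, each group needs about 7.85 × [1/m + 1/(Rm)] / (ln R)² mice, where m is the summed vehicle count per mouse and R is the rate ratio. For R = 0.5, assuming eight arrests gives seven per group, whereas 0.8 gives 62. Variation among mice and sessions will add more, so I will run negative binomial simulations from the pilot.

Fifth, I will analyze duration separately from frequency. A mean from N arrests has a relative standard error near 1/√N, so a handful cannot show that duration is unchanged.

Finally, controls will get identical implants and infusions, and I will report preoperative rates, wheel running and inactivity. On Friday I will ask for the pilot before committing to group sizes.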